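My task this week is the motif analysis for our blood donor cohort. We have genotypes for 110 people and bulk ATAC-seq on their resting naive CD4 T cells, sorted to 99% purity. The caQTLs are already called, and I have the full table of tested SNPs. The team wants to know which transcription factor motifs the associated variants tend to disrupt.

I'll compare all caQTLs with tested, non-associated SNPs from all peaks in one pooled analysis. Splitting both groups by cell-type regions from a single-cell atlas matters in mixed tissue, where a factor confined to one population gets diluted by variants acting in others. These libraries contain a single purified population in one state, so splitting would mostly shrink my counts and add tests. I'll score both alleles, run Fisher's exact test per motif on caQTL status against motif alteration, and correct across motifs. The hits will be candidates for binding experiments.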